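A hasty reader takes overlapping colours in a peptide fibre as proof of how well its two building blocks mix. Yet exchanging their dyes can change the apparent mixing, probably because each dye disturbs its carrier differently.

Likewise, a probe that crosslinks a drug to its RNA target can catch so much unrelated RNA that the target is hidden, probably because its built-in capture tag sticks weakly. In both cases, something added for detection joins in the interactions being measured.

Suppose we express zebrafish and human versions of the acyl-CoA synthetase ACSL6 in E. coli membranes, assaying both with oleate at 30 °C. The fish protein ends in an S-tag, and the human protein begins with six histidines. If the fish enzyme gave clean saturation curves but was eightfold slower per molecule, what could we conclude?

We could conclude little about species, because each enzyme, like each peptide, carries a different attachment. The parallels cannot predict the direction, but a short C-terminal tag can leave human ACSL6 working about tenfold more slowly than an N-terminally tagged version, probably by hindering domain closure. The fish enzyme may only seem sluggish.

Laboratories disagree about this penalty, and extending it to fish is a suspicion to test. Rebuild the fish construct with an N-terminal hexahistidine tag and a stop immediately after its last native residue. Include untagged versions of both enzymes, quantify each against its own standard, and compare Vmax and Km. Claim a species difference only if it survives without tags.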